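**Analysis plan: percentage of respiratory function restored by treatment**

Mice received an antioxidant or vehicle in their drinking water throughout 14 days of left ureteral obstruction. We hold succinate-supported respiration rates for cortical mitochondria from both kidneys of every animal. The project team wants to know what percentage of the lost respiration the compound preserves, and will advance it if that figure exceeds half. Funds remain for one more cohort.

**Reference.** The percentage requires a healthy baseline, which the present data lack. The right kidney faces extra filtration and circulating injury signals, and may lose something like half its succinate respiration. Using it would shrink the apparent deficit. The compound also reaches both kidneys, so equal benefit on both sides would vanish from their difference.

**Design.** We will randomize a new cohort to sham or obstruction surgery, each with vehicle or compound. All groups will be processed together at equal protein concentration, using succinate plus rotenone and, separately, pyruvate plus malate.

**Calculation.** Using group means:

Protection (%) = 100 × (treated obstructed − vehicle obstructed)/(vehicle sham − vehicle obstructed).

We will bootstrap whole mice for confidence intervals and report protection only if the denominator is clearly positive.

**Checks.** Evidence on the size of contralateral impairment is limited, so we will estimate obstructed versus sham, contralateral versus sham and the paired difference for each endpoint.

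**Decision.** Existing data will be reported as direct treatment comparisons for each side. Advancement awaits the sham-referenced estimate.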